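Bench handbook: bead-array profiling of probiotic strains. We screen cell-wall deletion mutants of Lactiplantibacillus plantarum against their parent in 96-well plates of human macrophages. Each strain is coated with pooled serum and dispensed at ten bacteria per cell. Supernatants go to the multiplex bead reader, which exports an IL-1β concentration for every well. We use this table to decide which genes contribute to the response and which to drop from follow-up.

Keep every gene on the list until these checks are done. Dispensing fixes what cells are offered, but they may swallow more of a mutant, hiding its weaker stimulation.

1. Run every strain coated and uncoated, because serum can alter ingestion unequally and can itself lower IL-1β.
2. Plate the inocula and compare growth in assay medium to confirm equal exposure.
3. Spin briefly to synchronize contact, allow 30 minutes, then apply antibiotics for an hour. Confirm killing for each strain so that outside survivors are not counted.
4. Wash, lyse gently, and count colonies to obtain the internal dose. Percent uptake is 100 × recovered count / inoculum count. Cross-check by inside/outside staining, since plating misses rapidly killed bacteria.
5. Hold duplicate plates in antibiotics, then take bead samples and counts from the same wells to pair release with load.
6. Repeat mutant and parent with and without cytochalasin D under both coating conditions, verifying blocked entry, or titrate to matching internal loads. This is essential because external bacteria can also trigger IL-1β.

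Flag an apparently normal mutant if it enters in excess and either blocking lowers release or matching reveals a deficit. If verified blocking changes nothing, reject uptake as the explanation.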